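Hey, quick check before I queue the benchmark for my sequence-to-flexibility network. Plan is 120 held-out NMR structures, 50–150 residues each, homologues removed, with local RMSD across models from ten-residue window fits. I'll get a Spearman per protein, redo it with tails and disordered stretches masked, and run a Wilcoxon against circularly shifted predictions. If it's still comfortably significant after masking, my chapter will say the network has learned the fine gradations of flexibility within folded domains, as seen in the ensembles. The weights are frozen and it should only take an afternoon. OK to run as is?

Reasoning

With frozen weights and homologues removed, leakage isn't my worry, and 120 proteins is plenty for a paired test. Local window fits avoid the inflation you'd get from hinge motions in a global superposition. Masking deals with the easy win from floppy tails, and circular shifts preserve the smoothness of the predictions.

But what remains after masking? You have helices, strands and the loops between them. A ten-residue helical window usually superimposes very tightly, because short-range NOEs and dihedral restraints pin it down, while loops tend to scatter. A network that had only learned to recognise secondary structure would therefore get a positive Spearman in most proteins. Shifting destroys that alignment, so across 120 proteins this crude predictor would very probably pass your Wilcoxon comfortably. The test can't distinguish it from one that has learned fine gradations.

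Could you assume the finer signal is there anyway? I wouldn't. Within well-ordered regions, small differences in spread depend heavily on restraint density and refinement protocol. Your phrase "as seen in the ensembles" partly covers the gap between spread and real motion, but you would still need to show that the network tracks those small differences. I expect the correlation to weaken considerably once secondary structure is accounted for, though I can't say how much will remain.

So queue it with one addition. Within each masked protein, compute a partial Spearman controlling for the helix and strand content of each window, and report the median with a confidence interval bootstrapped over proteins. Let the size of that correlation decide the wording. If it is substantial, you can claim finer gradations in ensemble spread. If it is small, however significant, the chapter should say that the network distinguishes rigid elements from more variable loops.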